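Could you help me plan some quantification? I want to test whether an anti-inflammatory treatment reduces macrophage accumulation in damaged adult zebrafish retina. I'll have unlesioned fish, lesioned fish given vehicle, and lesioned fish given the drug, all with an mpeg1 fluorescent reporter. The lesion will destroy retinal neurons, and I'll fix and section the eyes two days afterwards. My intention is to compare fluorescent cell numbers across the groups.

A fluorescent cell count arises from two things: the cells that are present, and which of them show detectable reporter. Injury can change both. With gl23 mpeg1:mCherry, all L-plastin⁺ leukocytes are labelled in control retinal sections, whereas some macrophage-like cells go unlabelled early after ouabain. This rests on images, without an established cause or magnitude. Your line and lesion may differ, but a lower count need not mean fewer cells.

I would co-stain all three groups for L-plastin and base the drug comparison on every nucleus it surrounds. Note reporter status separately. A practical scheme is three or four non-adjacent sections per fish, normalised to both area and length along the base of the outer nuclear layer, because thickness changes.

If you need reporter counts, first compare the reporter-negative share of L-plastin⁺ cells in about three fish per group at peak response. Use them if it is small and similar. If injury raises it, try an antibody against the fluorescent protein, trusting that only if it closes the gap.

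State the drug's effect on leukocytes, and narrow that to macrophages only with support from morphology or mfap4.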